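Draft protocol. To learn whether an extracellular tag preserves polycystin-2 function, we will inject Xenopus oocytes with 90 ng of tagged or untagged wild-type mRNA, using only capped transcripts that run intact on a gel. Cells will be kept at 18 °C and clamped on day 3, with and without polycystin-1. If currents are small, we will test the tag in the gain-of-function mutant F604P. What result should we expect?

Comments. Degraded RNA is the usual worry, but your gel requirement covers that.

I am more concerned that ability is judged once, after a wait suited to quick cases. Until a slow process has had time to act, it cannot be told from an absent one. Some enzyme inhibitors are labelled reversible after a short incubation although they become irreversible over hours, probably because the permanent bond forms long after binding.

Your short incubation is the three days. Expect even the untagged channel alone to look silent, leaving harmless and harmful tags indistinguishable. At 90 ng, wild type gives no detectable current on days 3–5 but does on day 7, perhaps because it collects slowly in the surface membrane. Please revise as follows.

1. Keep 90 ng, and inject enough extra oocytes to last a week.
2. Record on day 7 in buffered 100 mM NaCl without added calcium, with age-matched water controls.
3. Co-inject one group 1:1 with the dominant-negative mutant D643K, which should suppress genuine current.
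4. Validate the tag in wild type. F604P is an unreliable proxy, because polycystin-1 can lower its inward current while roughly doubling that of the normal channel.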